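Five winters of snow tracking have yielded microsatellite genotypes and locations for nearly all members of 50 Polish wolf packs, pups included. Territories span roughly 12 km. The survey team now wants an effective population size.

A hasty estimate, made after excluding relatives out to 25 km, could be over a third too low. Offspring share parents with probability proportional to 1/Ne, and undispersed litters add excess siblings, so theory says wider exclusion raises Ne. In a near-census it can do the reverse, possibly by deleting neighbouring breeders, although evidence is thin. Since litters cluster within territories, thin first-degree pairs only within 12 km, then run COLONY. Repeat at narrower and wider distances, checking against demographic Ne, which is roughly the pack count of 50.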